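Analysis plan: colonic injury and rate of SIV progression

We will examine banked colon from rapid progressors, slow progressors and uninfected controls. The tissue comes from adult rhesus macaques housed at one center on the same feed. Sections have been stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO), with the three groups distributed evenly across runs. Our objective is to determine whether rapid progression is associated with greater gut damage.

LPS staining arises when bacterial material enters the lamina propria and is retained there, while MPO staining mainly marks neutrophils in the tissue. Normal amounts can differ between species. Healthy African green monkeys, for instance, can resemble infected rhesus while having an intact barrier, which makes raw scores unsuitable for ranking species. All three groups here are rhesus and share one uninfected reference. We will therefore compare scores directly and interpret increases as signs of damage.

A reader blinded to group will capture ten fields per animal at 200× and calculate 100 × positive area / tissue area for each marker. Fields will be averaged so that the animal is the unit of analysis.

The primary comparison will be rapid versus slow progressors, using a Mann–Whitney test for each marker with Holm correction. Uninfected controls will show the normal range, with MPO expected to be close to zero. We will report individual values and group differences with confidence intervals. Higher scores in rapid progressors will be taken as support for greater colonic injury.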